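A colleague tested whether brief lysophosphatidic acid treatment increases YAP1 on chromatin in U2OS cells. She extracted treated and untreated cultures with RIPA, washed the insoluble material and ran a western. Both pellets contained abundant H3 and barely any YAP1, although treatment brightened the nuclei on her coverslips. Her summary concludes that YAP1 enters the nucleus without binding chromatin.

YAP1 holds on to DNA through other proteins and can wash away under conditions that retain histones. Her conclusion is therefore premature. Conventional fractionation with an imaging check serves for localization, but this claim requires crosslinking before lysis. She should expose rinsed cells to the reversible crosslinker DSP (1 mM, 30 minutes), quench with Tris, extract in 6 M guanidine and blot the washed, DTT-reduced pellet. Not every lab sees major washout, and the reason is unknown, so she should compare uncrosslinked samples, verify actin removal and revisit her coverslips.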